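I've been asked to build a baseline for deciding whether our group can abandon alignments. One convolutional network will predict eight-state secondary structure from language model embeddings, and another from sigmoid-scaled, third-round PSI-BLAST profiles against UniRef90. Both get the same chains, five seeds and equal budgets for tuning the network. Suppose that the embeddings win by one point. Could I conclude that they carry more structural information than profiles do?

An undertuned baseline network is the obvious complaint, but the equal budgets answer it.

What nobody is tuning is the search, which feeds on its own results and hands over only its final state. Each cycle of such a process admits examples further from the original. That is useful for finding things, but the resulting average may say less about the particulars of the case I began with.

Here those particulars are the query's helices, strands and turns. By round 3, the profile includes distant relatives whose local structure can differ, which probably weakens the signal. Such a profile can trail a stack of rounds 1 and 2 by nearly two points, more than my supposed margin. The sigmoid also squeezes strong scores together, though the evidence that this hurts is thinner. My baseline could therefore be too low, and we might drop alignments because of how I prepared them. I could claim only that embeddings beat this one recipe.

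Other labs don't consistently see the penalty, so I need to measure it here. I'll search with `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round`, write profiles with `-out_ascii_pssm`, and join both raw 20-column log-odds blocks to the one-hot sequence. On validation chains, I'll compare that stack with rounds 1, 2 and 3 alone, and raw scores with sigmoid scores, using all five seeds and bootstrapping over chains. Whichever input does best will face the embeddings, once, on the test set.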